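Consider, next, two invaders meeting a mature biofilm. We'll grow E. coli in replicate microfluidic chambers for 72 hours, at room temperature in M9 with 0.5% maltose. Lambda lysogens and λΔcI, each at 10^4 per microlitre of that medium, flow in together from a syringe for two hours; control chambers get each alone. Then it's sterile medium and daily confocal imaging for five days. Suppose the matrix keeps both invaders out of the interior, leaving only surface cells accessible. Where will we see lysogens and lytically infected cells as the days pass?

Your two invaders share a syringe, so it is worth asking what happens before they arrive. Maltose induces the lambda receptor LamB, and the magnesium in M9 supports adsorption. At 10^7 cells per mL, with a rough adsorption constant of 10^-10 to 10^-9 mL per minute, about 10 to 70% of the phage could be bound by the end of two hours. However, the lysogens' repressor also silences incoming λΔcI, so they neither die nor amplify it. This lowers the free dose relative to your phage-only control, but changing the spatial pattern would take nearly complete removal.

Spontaneous induction could also release temperate phage, but it is rare at room temperature and adds little during delivery. Over five days it could create some new lysogens, although these phage face the same matrix barrier.

You should therefore see both classes at the biofilm's outer edge. Lytically infected cells should appear early in exposed patches, then dwindle as accessible hosts are used up and free phage wash away. Lysogens that attach should survive among them and persist or expand as surface clusters, with some shed into the flow. The interior should remain essentially uninfected, and the single-invader controls should show similarly peripheral distributions.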